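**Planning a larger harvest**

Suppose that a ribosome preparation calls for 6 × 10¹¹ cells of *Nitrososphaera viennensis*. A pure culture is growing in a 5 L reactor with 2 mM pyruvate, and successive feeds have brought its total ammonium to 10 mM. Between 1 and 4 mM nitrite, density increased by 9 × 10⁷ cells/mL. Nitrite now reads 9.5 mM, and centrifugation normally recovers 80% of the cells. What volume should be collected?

This reactor has received only one mole of pyruvate for every five of ammonium. That seems harmless in an organism that fixes CO2, but pyruvate is destroyed as it neutralizes peroxide, and the demand follows ammonia oxidation. On this recipe, expect growth to end somewhere near 1.8 × 10⁸ cells/mL while nitrite continues upward. Multiplying nitrite by yield predicts almost 2.9 × 10⁸, roughly 60% too much.

First, correct the supply. Total pyruvate should be at least 0.5 times the cumulative ammonium, so add 3 mM to reach 5 mM. Do so without waiting for oxidation to falter, and watch for bacteria, which thrive on pyruvate.

Second, calculate the early yield as cells gained divided by nitrite gained. Here it is 3 × 10⁷ cells/mL per mM, a normal value.

Third, confirm recovery by counting, and follow the cells until harvest. Fluorometric DNA measurements calibrated against qPCR can speed up the monitoring. Flat cell numbers alongside rising nitrite call for another look at the pyruvate supply.

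If collection cannot wait and no count is possible, use the plateau density. The volume is 6 × 10¹¹ ÷ (1.8 × 10⁸ × 0.8), or about 4,200 mL. Trusting nitrite would suggest only 2,600 mL.

Several lesser matters also need attention. Sparge initially with 0.5% CO2 at pH 7.5, because air alone slows growth and 2% can leave more substrate behind. Under continuous operation, measure yield at every dilution rate, since batch values can underestimate cells. About 0.035 per hour suits a 2 mM feed but is far too fast for 10 mM. Attached cells can disguise washout and spoil kinetic estimates, so drain, rinse, refill with sterile medium and look for immediate nitrite production.

The one-to-two ratio is a practical recipe with thin support, and catalase or partner organisms may remove the need for it. Judge it by whether late counts keep pace with nitrite.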